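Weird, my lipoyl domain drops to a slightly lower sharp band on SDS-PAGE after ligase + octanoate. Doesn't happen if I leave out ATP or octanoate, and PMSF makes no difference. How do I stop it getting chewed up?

It probably isn't being chewed up. A sharp new band that needs both ATP and octanoate is almost certainly your octanoylated product. Small, acidic proteins bind SDS poorly, so mass predicts their mobility badly, and octanoylation can make them run faster, as it does the related E. coli H protein. The modification removes a lysine's positive charge and adds a greasy chain, though exactly what causes the shift is uncertain. PMSF alone wouldn't exclude every protease, but proteolysis shouldn't depend on octanoate.

To confirm it, submit the reaction and your no-ATP control for intact mass spec. You should see a gain of 126 Da, whereas clipping would lose mass. For a quick check at the bench, run both on a 15 to 20% native gel, where the modified domain should move ahead of the apo form, though not necessarily more clearly than on SDS-PAGE. If you have a mutant lacking the acceptor lysine, it shouldn't shift with ligase. Skip the anti-lipoic acid blot, since those antibodies generally recognise octanoyl groups poorly.

Keep the reaction as it is and drop the PMSF. Once the mass checks out, you can use the shift as a free conversion assay, always with apo protein in the next lane. If some upper band remains, add more ligase and fresh MgATP or incubate for longer.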